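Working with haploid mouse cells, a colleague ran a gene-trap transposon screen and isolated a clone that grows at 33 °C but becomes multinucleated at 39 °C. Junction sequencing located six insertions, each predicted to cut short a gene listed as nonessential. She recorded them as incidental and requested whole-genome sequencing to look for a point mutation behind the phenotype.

The insertions were dismissed too soon. Abolishing a gene can cause temperature sensitivity when cells need it only in the heat, and a nonessential label earned at 37 °C does not test that possibility. She should reinstate all six, rank them by connection to cytokinesis and neighboring processes, and express the best matches as wild-type cDNAs at 39 °C. A fresh knockout, recovered at 33 °C, should then reproduce the heat sensitivity and be rescued by re-expression. A heat-labile point mutant remains possible, but any further sequencing analysis must retain truncations too.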